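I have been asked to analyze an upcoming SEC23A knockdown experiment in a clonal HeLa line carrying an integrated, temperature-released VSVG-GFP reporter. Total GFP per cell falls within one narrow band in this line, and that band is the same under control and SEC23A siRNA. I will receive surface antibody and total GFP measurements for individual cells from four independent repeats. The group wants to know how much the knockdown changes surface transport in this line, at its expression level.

The usual approach is to average the cells in each condition, and its flaw is that a large, mildly affected group can mask a small, strongly affected one. That matters when HeLa cells express VSVG over a wide range. SEC23A knockdown then hurts bright cells more than the modest majority, and I would need to compare treatments within shared expression bins before thinking about pooling.

Do I have such a mixture? This clone occupies a single narrow band, and the knockdown does not shift it. There is no bright minority for the mean to dilute. The group also wants an answer only at this level. In effect, the whole experiment already sits in one matched bin, and slicing it further would just leave fewer cells in each comparison.

So these are my steps.

1. I will make sure that neither the detector nor the surface staining is saturated.
2. I will keep healthy, GFP-positive cells. Those without surface signal stay in, because dropping them could remove real transport failures. I have no reason to trim the top of the band.
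3. For each cell, I will subtract the background from both channels and divide surface signal by total GFP.
4. I will average those ratios for each condition within each repeat.
5. For each repeat, I will calculate the fractional loss as 1 − (knockdown mean ÷ control mean), then report the average loss and its variation across the four repeats.

Nobody has established why bright cells suffer more in mixed populations, but my choice does not depend on the answer. Whatever the cause, I am comparing cells with like amounts of cargo. I will word the result as applying to this clone at its reporter level, without extending it to higher expression or endogenous proteins.

I am going ahead with one pooled value per condition per repeat.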